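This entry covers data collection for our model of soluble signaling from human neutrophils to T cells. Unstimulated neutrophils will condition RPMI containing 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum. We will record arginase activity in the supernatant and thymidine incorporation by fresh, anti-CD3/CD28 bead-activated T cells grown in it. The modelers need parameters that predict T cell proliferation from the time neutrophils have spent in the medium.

A curve in which proliferation simply falls as arginase rises will predict the wrong direction for the first day. Supernatant taken within minutes or at 24 hours increases proliferation, although arginase activity is substantial by 24 hours. Collect data that separate stimulation from depletion.

1. Condition medium at 2.5 million neutrophils/ml for 30 minutes and 24, 48 and 72 hours. These times span the reversal, with suppression at 48 hours and no proliferation at 72.

2. For every time, prepare a paired culture with 1 mM nor-NOHA from the outset. Blocking arginase reveals the stimulation that arginine loss masks. It adds nothing at 24 hours but turns 72-hour suppression into a boost. Adding it at harvest would not replace arginine already consumed.

3. Handle cell-free medium identically, with and without nor-NOHA. The drug travels with the supernatant and could affect T cells itself.

4. Condition further cultures with 500 to 1,000 µM arginine or 100 µM INCB001158, a second arginase inhibitor, also from the outset. Prevention of suppression confirms that it belongs to arginine loss.

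5. Measure proliferation in every condition and keep the raw counts. Divide each by its matching cell-free control, and allow ratios above 1, because capping them would erase the boost.

6. Estimate stimulation from the inhibited series, and estimate the cost of depletion from the gap between paired ratios. Keep the stimulation term empirical. A small released substance is the likely cause, but it has not been identified, and the early and late activities may differ.

7. Record density and medium with the parameters. Suppression at 72 hours is complete from 1.25 million neutrophils/ml but absent at 0.25 million, and the roughly 1 mM arginine in standard RPMI can prevent it.

Give the modelers both series, and have them fit separate stimulation and depletion terms for this density and medium.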